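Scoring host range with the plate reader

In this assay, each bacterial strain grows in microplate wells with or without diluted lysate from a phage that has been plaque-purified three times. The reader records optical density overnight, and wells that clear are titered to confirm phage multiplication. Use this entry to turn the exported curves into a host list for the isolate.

A lysis curve reflects every phage in the well, and even a triple-purified stock can contain two unrelated ones.

1. Label curves by lysate, since either member of a mixture could cause clearing.
2. Sequence the inoculum and review every well-covered de novo contig, because mapping to one reference can miss another genome.
3. Size intact virions by electron microscopy to expose distinct populations.
4. If two genomes accompany clearly different tails, match them tentatively, since tape measure gene and tail length ratios should roughly agree.
5. Separate mixtures, verify and rerun, so each list describes one phage.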